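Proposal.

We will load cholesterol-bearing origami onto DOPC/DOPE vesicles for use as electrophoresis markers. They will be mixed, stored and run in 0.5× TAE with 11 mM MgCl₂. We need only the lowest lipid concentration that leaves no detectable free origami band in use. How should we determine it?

Review. A plentiful, unvaried additive gives me pause, since its minor effects can become major ones. Strong phosphate buffer, harmless alone, can deepen the inhibition of bacteria by organic acids, possibly through ionic strength. Similarly, magnesium can fasten DNA to lipid headgroups and exaggerate cholesterol anchoring. Findings differ among labs, so anyone claiming anchoring should check anchor-free origami and remove magnesium from sample, vesicles, gel and tank.

However, that effect misleads only when binding is attributed to the anchor. You need total attachment in the very buffer where the markers will be used. Any contribution from magnesium belongs in your answer.

Use the ordinary gel shift, keeping 11 mM MgCl₂ throughout. Titrate fixed origami with 0 to 500 µM lipid, going higher if necessary, and choose the lowest concentration at which the free band disappears.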